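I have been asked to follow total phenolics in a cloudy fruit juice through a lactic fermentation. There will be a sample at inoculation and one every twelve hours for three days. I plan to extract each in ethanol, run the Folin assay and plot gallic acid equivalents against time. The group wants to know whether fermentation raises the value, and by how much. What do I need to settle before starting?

I need to settle when the solids come out. My habit is to filter the extract and then add reagent, but in at least one cloudy juice that gives Folin values about a fifth to a third below those from filtering after the reaction. Centrifuging first is no escape. The gap also varies between samples, so I cannot correct it with a factor. In fermenting sea buckthorn juice, it makes a rise of about a third look like roughly a tenth.

I will therefore strain the juice through 400 mesh cloth and sonicate 1 mL with 4 mL of absolute ethanol for 30 min. The whole reaction goes ahead in the cloudy extract. Only then do I filter through 0.22 μm Nylon 66 and read at 760 nm. Standards and reagent blanks get the same filtration, and I need a sample blank without colour reagent.

Nobody has shown that the higher values are the more accurate ones, so my report will state the preparation. Every time point will be reacted first and filtered just before reading.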